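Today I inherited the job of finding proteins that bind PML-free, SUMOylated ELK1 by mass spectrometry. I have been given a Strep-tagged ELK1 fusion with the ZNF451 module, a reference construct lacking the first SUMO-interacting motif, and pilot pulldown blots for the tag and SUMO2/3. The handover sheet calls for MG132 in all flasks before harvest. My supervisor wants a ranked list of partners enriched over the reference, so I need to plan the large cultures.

My ranking depends on the two baits differing sharply in modification. MG132 could narrow that gap, since it can reduce the module's output, probably by exhausting free SUMO2/3. I will grow the cultures without it. The reference could also stay partly modified and capture the very partners I want, so I will disable both SUMO-interacting motifs. Other groups' findings on the inhibitor are uneven, so before booking instrument time I will compare SUMO2/3-to-tag ratios in small treated and untreated pulldowns. Only a clear increase would persuade me to restore it.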